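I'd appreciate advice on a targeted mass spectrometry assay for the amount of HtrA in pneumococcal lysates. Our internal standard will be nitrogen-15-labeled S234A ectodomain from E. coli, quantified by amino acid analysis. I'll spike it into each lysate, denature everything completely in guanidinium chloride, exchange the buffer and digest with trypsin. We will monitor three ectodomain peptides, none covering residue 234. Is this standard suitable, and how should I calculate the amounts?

Yes, it is suitable. S234A causes trouble when it is used to infer how the folded ectodomain assembles. It purifies as a mixture of hexamer and monomer without added substrate, while the wild type is monomeric. For that purpose, you would size the two together and let the wild type define the resting state.

Your samples are fully unfolded and digested before measurement, so the standard's earlier assembly has no bearing on the signal. The three peptides also have the same sequences in the standard and the native protein.

Follow the normal isotope dilution procedure. Check label incorporation and digestion completeness, establish the linear range with a dilution series, and add a known molar amount of standard close to the expected amount of HtrA. For each peptide, multiply the light-to-heavy peak area ratio, corrected for isotope distribution, by the moles of standard chains added. Check that the three estimates agree, average them and normalize to lysate input. Go ahead with your S234A standard, with no extra sizing runs.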